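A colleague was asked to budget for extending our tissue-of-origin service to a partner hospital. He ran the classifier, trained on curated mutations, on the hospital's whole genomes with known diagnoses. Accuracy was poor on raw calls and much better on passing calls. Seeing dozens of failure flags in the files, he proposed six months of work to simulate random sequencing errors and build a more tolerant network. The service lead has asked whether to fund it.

The proposal should wait, because it assumes that the damage is spread over many kinds of error. Most of it may come from a single false substitution in a particular context, such as a guanine repeat. Scattered errors probably leave a tumour's pattern recognisable, whereas a recurring one distorts both the spectrum and the regional mutation density in a consistent way. Random simulated errors would not imitate this, and different architectures can all suffer from unfiltered input.

He should do the following before costing anything.

1. Reserve some tumours for confirmation. Score the rest on raw and passing calls with the model frozen, averaging repeated runs if it subsamples mutations.
2. Build 96-class trinucleotide spectra for failed, passing and training calls, matched by tumour type. Rank classes by their excess, favouring those inflated in unrelated cancers.
3. Examine the surrounding sequence for the leading classes, especially single-base runs.
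4. Delete one candidate at a time, using flags or repeat context to spare real mutations, and leave every other failed call in. Rescore and calculate (accuracy after deletion − raw accuracy) / (passing accuracy − raw accuracy). This is the number that the funding decision most depends on.
5. Test the best candidate in the reserved tumours against deleting equally many failed calls from other classes. If none stands out, delete candidates cumulatively.

One artefact can account for roughly four-fifths of such a gap. That estimate has limited support, so he needs the hospital's own figure. If the loss is that concentrated, the budget should cover tracing and monitoring the artefact, and the case for simulating random errors largely disappears.

Either way, patient reports should use fully filtered calls, since targeted deletion recovers only part of the loss. Any shortfall left after filtering needs separate investigation, as it may reflect the callers or the hospital's patients.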